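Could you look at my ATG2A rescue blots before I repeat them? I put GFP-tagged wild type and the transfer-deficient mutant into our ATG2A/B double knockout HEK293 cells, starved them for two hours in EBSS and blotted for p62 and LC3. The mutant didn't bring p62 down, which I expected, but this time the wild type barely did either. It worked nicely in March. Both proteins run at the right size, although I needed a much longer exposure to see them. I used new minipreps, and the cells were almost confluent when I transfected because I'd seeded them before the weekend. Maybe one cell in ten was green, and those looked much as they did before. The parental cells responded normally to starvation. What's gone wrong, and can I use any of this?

Your most likely problem is poor transfection. With only one cell in ten green, the blot mostly reports untransfected knockout cells, so even perfect rescue would barely lower total p62. That also explains the long exposure, while the correct band sizes and normal parental response suggest that the constructs and starvation are fine.

I'd consider these causes, in order:

1. The cells were too dense. Split a healthy culture the day before and transfect at 60 to 70% confluence, starting with about 2 µg DNA per six-well plate well and your March reagent ratio.
2. The new minipreps transfect poorly. Endotoxin, salt or an overestimated concentration could all contribute. Check for mostly supercoiled DNA on a gel and make endotoxin-free midipreps of both constructs together.
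3. The transfection reagent has deteriorated. Try a fresh aliquot if a trusted plasmid also performs badly.

Before repeating the blot, transfect freshly seeded cells with the new minipreps, the March DNA if any remains, and plain GFP, then count green cells the next day. If both ATG2A preps work, density was the problem. If only the old one works, replace the DNA. If even GFP fails, change the reagent or thaw fresh cells.

For the repeat, aim for at least half the cells green, with similar expression of wild type and mutant. Include parental cells and GFP-only knockouts, each fed, starved, and starved with 100 nM bafilomycin A1. Allow about 48 hours after transfection, since the accumulated p62 takes time to clear. If efficiency stays low, sort GFP-positive cells or make stable pools.

These blots show that both proteins are expressed at full length, but they can't support a mutant defect because the positive control failed. If you have fixed cells from this experiment, stain for p62 and compare green cells with their untransfected neighbours at matched GFP intensity. That could give you a usable result even at 10% transfection.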